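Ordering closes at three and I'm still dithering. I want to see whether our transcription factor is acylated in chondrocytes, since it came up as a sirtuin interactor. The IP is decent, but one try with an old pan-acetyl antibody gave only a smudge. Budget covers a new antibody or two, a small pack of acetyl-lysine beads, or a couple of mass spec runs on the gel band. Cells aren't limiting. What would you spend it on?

Spend it on the mass spec. You have a working IP and unlimited cells, and it can identify both the site and the type of acylation, whereas acetyl-lysine reagents will largely miss other acyl groups.

- Scale up to roughly 5 to 10 mg of nuclear extract, aiming for a Coomassie-visible band. Crosslink the antibody to the beads if your factor runs near 50 kDa.
- Treat cells with 10 mM nicotinamide and 1 µM trichostatin A for four to six hours, and keep both in the lysis buffer. Add them to today's order if needed.
- Request searches for acetyl, succinyl, malonyl and other acyl groups your sirtuin removes. Mention long-chain acylation beforehand if relevant, since it needs different chromatography.
- Submit the treated sample first. Use the second run for an untreated comparison if you find sites, or another protease if coverage is poor. A negative means little for lysines that weren't covered.

If you already know the IP can't approach a stainable band, buy the acetyl-lysine beads instead and blot the eluate with your transcription factor antibody. That is sensitive, though it only tests acetylation.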